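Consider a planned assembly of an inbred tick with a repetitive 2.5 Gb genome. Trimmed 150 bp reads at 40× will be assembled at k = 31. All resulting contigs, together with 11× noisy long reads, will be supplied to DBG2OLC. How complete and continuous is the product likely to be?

Notice that overlaps will be inferred indirectly, through intermediaries admitted without any selection. An intermediary that belongs to many locations can make distant pieces seem adjacent, so extra input may worsen the reconstruction.

In this case, high-depth contigs are probably collapsed repeats that create such links among long reads. Low-depth contigs are often erroneous. The product may be needlessly short and fragmented, by an amount that cannot be predicted.

The better procedure begins with a plot of contig depth against length. The single-copy band should lie near a k-mer depth of 40 × 120/150 = 32. Keep contigs exceeding about 300 bp at depths of roughly 16 to 48, adjusted to the observed band. This can lengthen the assembly and raise its N50 even when most contigs, holding about 40% of the bases, are rejected. Repeats will stay incomplete and the evidence is narrow, so run an unfiltered control alongside.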